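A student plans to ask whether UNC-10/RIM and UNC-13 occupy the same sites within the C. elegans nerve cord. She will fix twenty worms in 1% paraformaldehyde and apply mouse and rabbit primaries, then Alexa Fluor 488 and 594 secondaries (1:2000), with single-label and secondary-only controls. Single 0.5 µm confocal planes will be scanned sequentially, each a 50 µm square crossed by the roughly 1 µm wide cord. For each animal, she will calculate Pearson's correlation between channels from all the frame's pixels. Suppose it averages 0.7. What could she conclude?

She could conclude that both proteins are concentrated in the nerve cord, but not that they share sites within it. The cord covers only about 2% of the frame, so nearly all pixels are dark in both channels, while cord pixels tend to be brighter in both. That contrast alone produces a strong correlation. If each signal varied independently within the cord, with a standard deviation around two-thirds of its mean, the whole-frame coefficient would still be roughly 0.7. Her staining controls and sequential scanning do not address this. She should analyse only cord pixels and compare the result with correlations obtained after shifting one channel along the cord.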